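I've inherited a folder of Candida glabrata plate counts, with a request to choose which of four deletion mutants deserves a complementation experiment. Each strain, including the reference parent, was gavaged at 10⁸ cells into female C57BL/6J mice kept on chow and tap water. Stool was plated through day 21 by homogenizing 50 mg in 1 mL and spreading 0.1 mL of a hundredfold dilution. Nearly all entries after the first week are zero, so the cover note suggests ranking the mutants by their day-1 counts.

Counts like these arise in two stages. The inoculum first passes through in bulk, and then whatever survives among the resident bacteria remains at a low level, perhaps 10³ CFU/g in the cecum. Ranking on day 1 would mostly rank transit.

CFU/g is colonies × dilution factor × homogenate volume ÷ (plated volume × grams), so one colony here means 100 × 1 ÷ (0.1 × 0.05), or 20,000 CFU/g. These zeros cannot separate carriage from clearance. Either is plausible, since three-week persistence rests on one facility's experience and other labs can see loss within days, for reasons unknown.

I can't choose yet. I'll first repeat the parent alone in several cages, with the same dose, plain water and separate saline controls. Plating undiluted stool and day-21 cecum on chromogenic agar lowers the limit to 200 CFU/g. Boosting counts with antibiotics could conceal competitive defects.

If most mice plateau and finish positive, with clean controls, I'll retest the mutants and rank them by fraction positive and log burden. If a viable parent inoculum clears, this setup cannot rank three-week persistence.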